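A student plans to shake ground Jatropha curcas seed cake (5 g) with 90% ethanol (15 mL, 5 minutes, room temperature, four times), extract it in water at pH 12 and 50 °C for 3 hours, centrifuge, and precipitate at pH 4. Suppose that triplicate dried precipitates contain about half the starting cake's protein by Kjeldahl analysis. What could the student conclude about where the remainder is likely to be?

The cake meets 60 mL of ethanol before extraction begins, so it is worth asking whether protein leaves with the phorbol esters. For that to explain much of the missing half, a large share of the protein would have to dissolve in 90% ethanol during 20 minutes at room temperature. Jatropha seed protein is mainly glutelins, globulins and albumins, which are practically insoluble in that solvent. Alcohol-soluble prolamins are a minor fraction, and even they dissolve better in about 70% ethanol. The washes should remove residual oil, phorbol esters and some small nitrogenous compounds, but very little protein.

The student can therefore conclude that most of the remainder is probably in two places. One is the pellet from the alkaline extraction, which holds protein trapped in unbroken cells, bound to fibre or aggregated during oil pressing, along with some retained extract. The other is the pH 4 supernatant, which holds albumins and other proteins that stay soluble at that pH, plus any peptides released by the warm alkali. Kjeldahl analysis counts non-protein nitrogen as protein, and that will also contribute to the soluble losses.

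Recovering about half is reasonable for a single extraction and isoelectric precipitation. The yield alone does not show how the rest divides between the spent pellet and the acid supernatant, but measuring nitrogen in each would show whether extraction or precipitation is the step to improve.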